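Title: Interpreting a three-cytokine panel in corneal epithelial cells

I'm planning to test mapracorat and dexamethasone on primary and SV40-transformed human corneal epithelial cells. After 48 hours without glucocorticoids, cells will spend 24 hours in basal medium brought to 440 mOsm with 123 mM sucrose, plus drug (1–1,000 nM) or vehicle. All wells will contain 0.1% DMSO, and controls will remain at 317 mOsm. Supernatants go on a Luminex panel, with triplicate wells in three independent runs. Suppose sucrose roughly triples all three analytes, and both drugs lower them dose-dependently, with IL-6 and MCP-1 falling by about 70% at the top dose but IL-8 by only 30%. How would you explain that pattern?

I'll start with what the cells experience. After two days without glucocorticoids, their receptors should be available to respond. Sucrose then draws water out within minutes, and the cells take up ions to recover volume while activating p38, JNK and NF-κB. The drugs enter quickly, but repression that needs new proteins, such as the phosphatase MKP-1, takes an hour or more to build. Sucrose stays outside, so the stimulus persists, and the supernatant sums everything secreted over 24 hours.

Could the fall simply reflect dying cells? I'd expect 440 mOsm to be stressful but largely tolerable, and the vehicle wells share both that stress and the DMSO. The drugs would have to remove about 70% of the cells to explain the IL-6 and MCP-1 results, which is implausible at 1 μM or less. General cell loss should also lower all three analytes similarly, so it doesn't explain the pattern.

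I also wonder whether IL-8, often abundant, could be near the top of its standard curve, compressing its apparent fall. That would require readings near saturation, and a clear threefold induction with a graded drug response makes it less likely. I'd dismiss it if the values are within range.

I'd read this as real anti-inflammatory activity with gene-specific glucocorticoid sensitivity. Taking control as 1 and sucrose as 3, IL-6 and MCP-1 return to about 0.9, while IL-8 reaches 2.1, losing about 45% of its induced increment. The genes differ in their dependence on NF-κB, AP-1 and mRNA stabilisation, so more of the IL-8 output probably comes from signalling that the receptor represses incompletely, or too late. The same pattern with both drugs fits their shared receptor, although this panel cannot identify which pathway sustains IL-8.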